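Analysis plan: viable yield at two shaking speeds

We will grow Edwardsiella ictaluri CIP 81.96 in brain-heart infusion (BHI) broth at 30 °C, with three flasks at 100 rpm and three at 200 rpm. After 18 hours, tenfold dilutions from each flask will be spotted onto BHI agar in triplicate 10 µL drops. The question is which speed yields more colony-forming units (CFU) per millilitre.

All counts will come from BHI agar containing bovine liver catalase at 100 U/mL. Although this strain grows well in plain BHI broth, it forms patches on plain BHI agar, which would leave us with no colony numbers to analyse. With catalase, it forms separate colonies.

We will add fresh, filter-sterilized enzyme to autoclaved agar cooled to 45–50 °C, pour promptly, and keep the plates cold and dark. The flasks need no supplement. Spotted plates will be read after a night at 30 °C and again at 48 hours to include late colonies.

For each flask, CFU/mL will equal the mean colonies per spot multiplied by the dilution factor and divided by 0.01 mL. We will use a dilution with clearly separated colonies and will never score a patch as one colony. Each flask will contribute one value.

Because it is not established that this agar recovers every living cell, yields will be reported as CFU on catalase agar. We will compare the speeds by the difference in mean log10 CFU/mL, with its confidence interval.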